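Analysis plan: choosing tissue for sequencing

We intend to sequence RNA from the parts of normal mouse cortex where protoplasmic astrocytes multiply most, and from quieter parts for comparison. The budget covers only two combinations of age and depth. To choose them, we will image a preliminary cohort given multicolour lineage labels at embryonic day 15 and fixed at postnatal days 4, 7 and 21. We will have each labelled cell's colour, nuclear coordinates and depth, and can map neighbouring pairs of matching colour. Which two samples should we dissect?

The choice will rest on a direct proliferation marker. Closely apposed sisters, or doublets, contain about a fifth of labelled protoplasmic astrocytes at each of these ages, although clone growth levels off after day 7. Doublets also occur throughout the cortical depth, while recently divided pairs lie mostly in upper layers. A map of pairs would therefore make older and deeper tissue look too active, and we could spend the budget on the wrong contrast.

1. We will inject EdU 24 hours before fixation, using the same interval at every age, and stain adjacent sections for Ki67.
2. For each animal and depth band, we will divide marker-positive labelled protoplasmic astrocytes by all labelled protoplasmic astrocytes scored. These fractions will rank the candidate samples. Ki67-negative cells will not be assigned a time of last division, since the stain cannot supply one.
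3. We will call cells sisters if they lie within 600 µm and share a colour combination found in under 2% of labelled astrocytes.
4. Sisters closer than the mean nuclear size, about 6 µm, will be recorded as doublets. Their frequency and this threshold will appear in a separate description of spatial arrangement that includes day 21.
5. Should we need to describe dispersal in the chosen tissue, we will add a 48-hour EdU interval. We will then compare three-dimensional distances between EdU-positive sisters after 24 and 48 hours, fixing at both day 4 and day 7.

We will not describe doublet-rich tissue as containing arrested sisters. Stalling is the likely explanation, but lasting stalling has not been established, and some doublets might be one cell with two nuclei. The ranking does not depend on this question.

We will dissect the age and depth with the highest EdU-positive fraction, using Ki67 as corroboration, and take a combination low in both markers as the comparison.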